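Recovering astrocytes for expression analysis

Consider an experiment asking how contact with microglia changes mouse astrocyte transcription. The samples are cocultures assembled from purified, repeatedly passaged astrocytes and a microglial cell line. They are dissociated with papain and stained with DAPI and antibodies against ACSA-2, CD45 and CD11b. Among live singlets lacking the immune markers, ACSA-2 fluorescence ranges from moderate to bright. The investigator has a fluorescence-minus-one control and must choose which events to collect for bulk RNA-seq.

Moderate staining calls for caution in suspensions of adult brain. There, ACSA-2-intermediate events contribute endothelial and neuronal RNA even though few neurons survive, so only the high population is collected. These samples, however, were assembled from purified astrocytes and microglia. They contain no neurons or vessels to supply that RNA. The ordinary gate is therefore appropriate. Collect all live, CD45-negative, CD11b-negative singlets above the fluorescence-minus-one threshold, treating every condition alike. Restricting collection to the brightest cells would discard usable astrocytes and could skew the profile.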